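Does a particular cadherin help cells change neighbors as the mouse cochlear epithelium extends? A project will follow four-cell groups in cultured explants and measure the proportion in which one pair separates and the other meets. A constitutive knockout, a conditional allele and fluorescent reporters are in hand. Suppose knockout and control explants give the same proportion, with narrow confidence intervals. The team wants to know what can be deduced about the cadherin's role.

Every cell in the knockout has mutant neighbors. The data therefore omit all boundaries between mutant and normal cells, however narrow the intervals become.

That omission matters in the Drosophila pupal retina. Four cone cells exchange neighbors almost normally when all are depleted of Hibris, but a sizeable minority of quartets fail when only the cells losing contact are depleted. Loss of its partner Roughest from both surrounding pigment cells disrupts most quartets.

Why should partial loss be worse? Junctions might compete through relative adhesion, a balance that uniform loss would preserve. Patchy loss might instead disturb Notch signaling. Both are only possibilities, and the following reasoning requires neither.

1. Describe a group by (l, g, s), where l counts mutant cells in the pair losing contact, g counts them in the pair gaining contact, and s records which surrounding cells are mutant. Let F(l, g, s) be the fraction that fail.

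2. Controls measure F(0, 0, none), and knockouts measure F(2, 2, all). Equality of these two values leaves all the others undetermined.

3. To obtain the others, make mosaics. Delete the conditional allele in marked clones, and record the genotype of each rearranging and surrounding cell.

4. Wait until wild-type groups in the same explant have finished, so that an early observation is not mistaken for failure. Divide failures by groups scored within each class.

5. Keep the classes apart. A pooled fraction is the sum of each F multiplied by its class's share of the sample, so an uncommon class with partial failure barely moves it.

6. For each mixed class, calculate D = F(l, g, s) − F(2, 2, all). A positive D, beyond sampling error, means that uniform loss hides an effect.

The fly behavior concerns one pair of binding partners, and its extension to cochlear cadherins is not established. Report that exchange can finish in the knockout, and measure D before ruling out a role.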